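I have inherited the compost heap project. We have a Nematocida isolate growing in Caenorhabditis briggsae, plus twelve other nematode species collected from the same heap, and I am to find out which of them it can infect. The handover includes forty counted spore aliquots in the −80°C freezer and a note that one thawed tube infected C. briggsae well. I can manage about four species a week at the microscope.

Those aliquots are tempting, because they would give every species the same inoculum. But what would a blank plate mean? Spores stored at −80°C can lose the ability to infect a barely susceptible host and still infect an easy one. The note about C. briggsae therefore cannot vouch for my negatives. Before I call anything uninfected, it has to meet spores purified that day and never frozen.

That decides my calendar.

1. I will keep the infected cultures going and time the test larvae for each purification day.
2. On the day, I will purify, filter out worms and eggs, count, and plate. The tube can wait briefly on ice, but I know of no storage period shown to be safe.
3. Each group of four species gets its own new preparation, split at equal doses, with C. briggsae and spore-free controls every time. I will aim for three rounds per group, purifying again for each.
4. I need at least two strains of each species, and a higher dose alongside the standard one.
5. I will look for meronts and spores after about 72 hours at 23°C, and return to the negatives at 120 hours.
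6. My sheet needs columns for spore age, storage history, animals infected, and animals examined.

Any positive I get from a freezer tube counts, but any negative must be repeated fresh. If only fresh spores infect a species, I will call it weakly susceptible. If they fail too, I will write "no infection detected under these conditions", with a 95% upper bound of about 3/n. For 60 clean animals, that would be 5%, for that inoculum alone.

This precaution rests on slight evidence, and I cannot say whether freezing or ageing is responsible, or whether extra spores would compensate. I can check by freezing part of a preparation tested fresh and later repeating the same doses and strains, including the least susceptible host it infected. That host would then become my sensitivity control.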